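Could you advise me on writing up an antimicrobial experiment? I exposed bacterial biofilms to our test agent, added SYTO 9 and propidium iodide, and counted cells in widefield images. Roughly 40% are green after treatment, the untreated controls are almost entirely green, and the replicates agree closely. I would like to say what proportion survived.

Report survival as at most 40% of imaged cells, then examine the green ones by structured illumination. SYTO 9 also binds the cell perimeter and resists replacement by propidium iodide there, so damaged cells apparently emptied of nucleic acids pass as live in widefield, however good your replicates. Score hollow rings as damaged, divide filled green cells lacking red by all cells, and support survival with plating. If red shells around green centres are common, even the upper limit fails. Findings differ among labs, so check for rings in your own system.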